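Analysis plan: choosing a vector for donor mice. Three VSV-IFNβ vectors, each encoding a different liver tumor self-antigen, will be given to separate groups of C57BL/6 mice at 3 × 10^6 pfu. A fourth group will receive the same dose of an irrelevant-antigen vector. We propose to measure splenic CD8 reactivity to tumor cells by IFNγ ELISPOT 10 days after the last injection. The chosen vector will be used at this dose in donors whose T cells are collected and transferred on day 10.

When the aim is to learn whether a VSV-encoded self-antigen is immunogenic at all, the deciding harvest belongs near day 30, because a reduced dose can leave the response undetectable on day 10. Here the cells leave the donors on day 10, so reactivity that would have developed in those mice later cannot affect the choice.

We will therefore harvest on day 10 as proposed. We will subtract unstimulated counts, express the result per million CD8 cells, and select the vector with the strongest tumor-specific response above the irrelevant-antigen control.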